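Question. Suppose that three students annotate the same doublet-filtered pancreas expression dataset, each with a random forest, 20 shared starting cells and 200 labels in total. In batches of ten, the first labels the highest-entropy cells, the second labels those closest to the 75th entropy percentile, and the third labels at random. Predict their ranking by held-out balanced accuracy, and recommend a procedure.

Model answer. The second student uses an intermediate setting, which invites the assumption of an intermediate outcome. However, sampling at one fixed rank is not a mixture of extreme and random sampling. A mixture would include some extreme cases and a broad spread of ordinary ones, whereas a fixed rank provides neither.

Rare pancreatic types and difficult boundaries probably lie in the uncertain tail, which the third student sometimes reaches and the second always skips. Although this cause is unproven, the expected order is first, third, second. Ranking the second above the third would mistake a harmful rule for a mildly helpful one.

Moderate uncertainty is therefore no safe middle course. Deal with doublets in a separate step, as was done here, then label the ten highest-entropy cells and retrain after each batch. Inspect suspicious cells one by one, and measure the advantage over random selection across about ten train-test splits.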